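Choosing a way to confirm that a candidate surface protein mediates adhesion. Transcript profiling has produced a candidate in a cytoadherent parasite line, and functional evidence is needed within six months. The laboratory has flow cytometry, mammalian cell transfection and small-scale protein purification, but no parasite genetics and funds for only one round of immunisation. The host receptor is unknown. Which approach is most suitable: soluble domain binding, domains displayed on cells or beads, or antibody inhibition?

I would use domains displayed on mammalian cells, then spend the single immunisation on confirming the result with parasites. Display needs no known receptor or purified protein, and its avidity reveals weak interactions. It shows that a domain can bind, while antibody inhibition shows that the parasite depends on it.

1. In the first month, order codon-optimised constructs covering single domains and, if feasible, tandem domains or the whole ectodomain. Give them a signal peptide, membrane anchor and extracellular tag, and consider removing N-glycosylation sites, which Plasmodium barely uses. Make secreted versions in parallel.
2. Transfect COS-7 or HEK293 cells and confirm surface expression by flow cytometry at 48 hours. Test binding to the host cells your parasites recognise, using two dyes to count conjugates. Include an irrelevant domain, a non-binding host cell and ideally a known adhesin.
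3. By month three, immunise two or three rabbits with the best binding domain, using about 100 micrograms per dose and saving preimmune serum. Check that the protein is monodisperse first, and allow eight to ten weeks.
4. Confirm that purified IgG stains live infected cells, then test inhibition at roughly 0.01 to 1 mg/ml against preimmune IgG. Use Fab fragments if agglutination interferes.

Beads are better if the domains purify well but display poorly, or if the transfected cells stick nonspecifically. Soluble binding is most useful for later competition and receptor identification, because monomers often bind too weakly for a negative to mean much. If nothing binds by month three, immunise with the largest well-folded fragment and rely on inhibition, remembering that failure to block does not exclude the candidate.

Before ordering anything, check that the transcript rises with selection for adhesion and is the dominant member of its family. If it is a var and others are also abundant and enriched, screen their domains in parallel, even if unselected parasites express them weakly. Selection can occasionally enrich a passenger along with the adhesin, and extra constructs cost far less than a wasted immunisation. Freeze plenty of selected parasites now, as the line may switch before the antiserum arrives.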